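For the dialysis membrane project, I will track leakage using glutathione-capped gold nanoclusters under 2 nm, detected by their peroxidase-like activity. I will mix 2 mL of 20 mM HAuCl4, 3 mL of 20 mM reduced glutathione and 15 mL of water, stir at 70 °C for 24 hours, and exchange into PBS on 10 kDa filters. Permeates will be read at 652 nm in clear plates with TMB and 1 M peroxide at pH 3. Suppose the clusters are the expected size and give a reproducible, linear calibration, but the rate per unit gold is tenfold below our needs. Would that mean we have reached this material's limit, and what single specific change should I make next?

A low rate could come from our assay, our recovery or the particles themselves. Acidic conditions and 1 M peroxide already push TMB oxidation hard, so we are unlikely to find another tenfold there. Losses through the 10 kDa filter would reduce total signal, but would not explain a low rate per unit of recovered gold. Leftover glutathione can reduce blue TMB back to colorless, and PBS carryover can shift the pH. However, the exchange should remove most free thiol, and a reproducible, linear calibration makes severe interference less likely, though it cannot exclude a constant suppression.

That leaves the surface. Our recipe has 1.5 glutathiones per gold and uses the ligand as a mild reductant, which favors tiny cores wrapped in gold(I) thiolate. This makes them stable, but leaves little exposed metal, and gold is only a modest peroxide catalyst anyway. During the day at 70 °C, gold(I) thiolate chains break up and reorganize into cores and shells, setting the surface that peroxide will later meet. In our unbuffered mixture, all this happens near pH 2. Would the same surface form if the thiol were deprotonated? It need not, since glutathione's charge, binding and reducing power all shift with pH. So far we have measured only what acid-grown clusters can do.

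Chemical principles take us no further, and only trying it could establish whether base helps or by how much. On the limited experimental evidence available so far, growth around pH 10 tends to yield clusters a few tens of times more active, at much the same size and glutathione content. The cause is still uncertain.

We are probably well short of the limit. Let's mix the gold and glutathione in 14.72 mL of water, add 280 µL of 1 M NaOH to reach about pH 10, then heat, exchange and read at pH 3 as planned. In case our gain falls below tenfold, we should compare initial slopes with the original batch at matched gold.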